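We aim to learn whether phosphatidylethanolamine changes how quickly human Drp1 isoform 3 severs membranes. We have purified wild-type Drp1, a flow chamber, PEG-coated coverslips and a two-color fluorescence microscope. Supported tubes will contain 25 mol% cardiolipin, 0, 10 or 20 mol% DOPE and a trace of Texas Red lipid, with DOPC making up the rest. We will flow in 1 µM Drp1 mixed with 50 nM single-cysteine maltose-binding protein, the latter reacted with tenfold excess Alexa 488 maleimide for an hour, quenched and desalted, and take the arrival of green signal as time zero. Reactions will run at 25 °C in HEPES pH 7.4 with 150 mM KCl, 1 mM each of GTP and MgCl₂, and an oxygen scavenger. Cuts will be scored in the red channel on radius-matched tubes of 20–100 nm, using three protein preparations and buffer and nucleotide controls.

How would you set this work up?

The comparison depends on a trustworthy time zero and on separating composition from curvature, and the design provides for both. Carried-over maleimide could in principle modify Drp1's cysteines, but the dye is quenched and desalted before the proteins meet. Maltose-binding protein at 50 nM has no expected affinity for these membranes or for Drp1. It diffuses faster than Drp1 oligomers, but both arrive in the same flow, so any offset should be small and common to all three compositions. The measured delay will include binding, assembly and scission, which suits a question about how quickly Drp1 severs membranes overall.

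DOPE could shift the distribution of tube sizes and so appear to alter the kinetics, but radius matching addresses that. The widest tubes may be cut rarely, which would reduce the number of events without favoring a composition. Cardiolipin stays at 25 mol% and DOPE replaces another zwitterionic lipid, leaving the charge essentially constant. There is some risk that magnesium destabilizes membranes rich in cardiolipin and DOPE, though it seems small with at least about 55 mol% DOPC and much of the magnesium bound to GTP.

Breakage from light or flow could also pass for fission. The oxygen scavenger limits photodamage, the buffer controls would reveal fragile tubes, and the nucleotide controls show whether cutting depends on GTP. Three preparations give reasonable protection against an unusually active or sluggish batch of protein.

I would set it up as described. A consistent change in time to cutting across 0, 10 and 20 mol% DOPE, at matched radius and with quiet controls, can be read as an effect of phosphatidylethanolamine on Drp1 severing under these conditions.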